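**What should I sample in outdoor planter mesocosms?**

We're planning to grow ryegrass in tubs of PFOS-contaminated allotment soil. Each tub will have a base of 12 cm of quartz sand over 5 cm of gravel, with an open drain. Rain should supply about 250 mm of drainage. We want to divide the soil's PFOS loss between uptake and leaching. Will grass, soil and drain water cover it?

**Best answer:** Add the base to that list. Calculate downward loss as the PFOS in drain water plus the PFOS extracted from the sand and gravel at harvest.

Thick, unsaturated quartz sand is known to store PFOS in steadily irrigated lysimeters, where the main breakthrough only gets going after months. How long your thinner, layered base would delay it under intermittent rain is uncertain. Assume some storage, though, or you risk badly underrating leaching relative to uptake.

Before filling the tubs, make two miniature drains, only one containing your base. Trickle the same PFOS solution into each, matching the expected leachate concentration and your real unsaturated flow per unit area. Record how many additional millimetres must drain before PFOS breaks through the base, and set that against your 250 mm.

Should it be an appreciable portion, start by trying a shallower base, or none, in a few pots of your soil. Treat this as an experiment, checking whether contaminated fines escape or the root zone's wetness shifts. Then budget for extracting every base you install.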